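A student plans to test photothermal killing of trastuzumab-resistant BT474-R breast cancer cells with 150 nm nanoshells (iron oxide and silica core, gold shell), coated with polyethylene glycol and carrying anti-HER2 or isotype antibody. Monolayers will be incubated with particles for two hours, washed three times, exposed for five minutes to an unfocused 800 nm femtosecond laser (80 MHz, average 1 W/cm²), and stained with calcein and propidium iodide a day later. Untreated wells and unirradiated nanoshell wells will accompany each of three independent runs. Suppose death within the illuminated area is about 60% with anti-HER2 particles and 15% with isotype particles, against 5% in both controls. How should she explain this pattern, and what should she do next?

The pattern suggests to me that substantial killing needs both light and targeted particles. Trastuzumab resistance need not conflict with that, because resistant cells commonly retain surface HER2, and the antibody only has to anchor the nanoshell.

Could the laser be killing cells directly, given that there is no laser-only well? Femtosecond pulses sound aggressive, but 1 W/cm² at 80 MHz is only 12.5 nJ/cm² per pulse, far below what ablation or bubble formation around nanoshells requires. Cells and water also absorb weakly at 800 nm. More directly, the isotype wells receive the same light and reach only 15% death. Light alone therefore explains at most about ten points above background, and cannot explain the 45-point gap between the particle types.

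Could the antibody or particles be toxic by themselves? Unirradiated nanoshell wells match untreated wells at 5%, so, provided they include the anti-HER2 particles, I can dismiss that too.

I also wonder how local the damage is. At this intensity, an isolated nanoshell warms by far less than a degree, so thermal killing would depend on many particles warming the illuminated patch together. Heat spreads over millimetres in five minutes. That leaves the comparison between separate wells intact, although it means a neighbouring HER2-negative cell might not be spared.

She should explain the result as antibody-directed photothermal killing: anti-HER2 retains more nanoshells through the washes, so those monolayers absorb more light and suffer more damage despite their drug resistance. The modest isotype effect most likely reflects nonspecifically retained particles. Next, I would confirm receptor dependence with excess free antibody or HER2-low cells, measure retained gold and temperature, and vary particle dose and exposure, including a laser-only well. A mixed culture would then show how well nearby cells are spared before she moves to tumour models.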